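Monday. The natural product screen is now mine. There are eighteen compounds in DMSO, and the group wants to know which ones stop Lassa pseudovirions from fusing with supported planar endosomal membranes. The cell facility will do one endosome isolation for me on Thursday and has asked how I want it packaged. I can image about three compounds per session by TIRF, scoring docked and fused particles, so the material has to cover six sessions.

My reply to the facility matters more than anything I do at the microscope. Six tubes at −80 °C would be the natural request, but frozen endosomes can give membranes that have lost their smooth appearance and no longer support fusion. Docking stays normal, so I might think I had hits, dead particles or bad buffer. A control would expose the damage without giving me my preparation back.

1. Today I will reserve space at 4 °C and tell the facility in writing that the endosomes must never be frozen.

2. I will book all six sessions within two weeks of Thursday and make membranes from the refrigerated stock each time. There is no need to isolate daily, though overruns and biological replicates will need new batches.

3. While the stock is fresh, I will confirm that it forms a smooth membrane and measure baseline efficiency as fused particles divided by docked particles.

4. Each session will start with both checks on a DMSO control. If particles dock but hardly fuse, I will examine the membrane and find out whether the tube froze accidentally.

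5. I will calculate inhibition as 1 − (compound efficiency / DMSO efficiency), using the same day and preparation. I expect to lose about a quarter of the fusion over two weeks, so using Thursday's baseline could make an inert compound look about 25% inhibitory.

6. I will set the docked count by dividing the fusion events I want by the current control efficiency. If 600 particles suffice initially, a 25% decline means counting 800. I cannot assume a steady decline, and a much larger loss means replacing the batch.

The expected loss comes from a single laboratory, so it is only for planning, and I will not adjust data by it. If the facility insists on freezing future batches, cryoprotection might help, but I would first check a small portion against its unfrozen counterpart for smoothness and fusion.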